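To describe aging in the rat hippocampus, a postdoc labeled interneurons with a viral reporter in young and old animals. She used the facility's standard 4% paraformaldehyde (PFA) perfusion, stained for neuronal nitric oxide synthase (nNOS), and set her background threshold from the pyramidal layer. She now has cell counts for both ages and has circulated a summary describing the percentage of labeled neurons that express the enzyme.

These counts describe the cells that remain detectable after strong fixation, which may be far fewer than those expressing nNOS. In mice, the shortfall can be around twofold. A modest change in protein per cell could therefore look like a change in cell number.

The remedy is weaker fixative as well as less time in it. New animals of both ages should provide blocks for brief immersion in 1% PFA in 0.1 M phosphate buffer, pH 7.4, without the facility's perfusion. Neither the timing nor the gain is established for these rats. She should test one, two and four hours at 4°C, rinse promptly, and stain alongside 4% material. The shortest treatment that maintains tissue and reporter throughout at both ages should become her standard.

Her threshold also needs replacing. Lightly fixed pyramidal neurons show real nNOS, so treating them as background would discard true signal. She should instead verify staining within each labeled cell confocally, then compute 100 × double-positive somata / all labeled somata per rat. Staining restricted to processes goes uncounted, so both age groups' values will be floors.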